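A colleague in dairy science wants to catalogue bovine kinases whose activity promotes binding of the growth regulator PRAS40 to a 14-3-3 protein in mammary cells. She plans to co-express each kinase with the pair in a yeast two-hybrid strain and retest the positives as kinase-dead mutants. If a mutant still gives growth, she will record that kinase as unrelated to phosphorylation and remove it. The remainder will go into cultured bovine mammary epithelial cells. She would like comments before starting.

A two-hybrid strain grows when bait and prey are brought together well enough to switch on a reporter gene. If it grows with a dead kinase, the reporter does not require that kinase's normal activity. The plate says nothing further about whether the active kinase raises PRAS40 phosphorylation in a mammary cell, so "unrelated to phosphorylation" claims too much.

Her rule would remove human PAK5 from a screen with estrogen receptor α and 14-3-3β. Dead PAK5 sustains yeast growth with that pair, but in HEK293 cells overexpressed PAK5 must be active to increase the receptor's phosphorylation and its capture by 14-3-3β. How widely this extends, including to her bovine proteins, is not established.

The essential revision is to keep reproducible hits of this kind and record them as undetermined. She could then sort them with the cells she already intends to use:

1. Express PRAS40 in three parallel cultures, with wild-type kinase, dead kinase or empty vector. Verify that the two kinase forms are expressed at matching levels.
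2. Immunoprecipitate PRAS40 from each culture. Measure its phosphoprotein stain relative to its total protein stain, so that extra protein is not read as extra phosphorylation.
3. In a separate assay, apply each lysate to immobilized recombinant 14-3-3 and measure the PRAS40 retained.
4. Compare wild type with both controls. Greater binding with wild type reveals a dependence on activity that yeast concealed, and a higher stain ratio shows increased phosphorylation.

Positives should enter the catalogue as candidates, since these assays do not demonstrate direct phosphorylation or a role at natural expression levels.

Her yeast control remains useful for setting the order of work. She should begin with kinases that fail when dead and do not detectably bind the 14-3-3 protein, then put the undetermined group through the same experiments. With the removal step replaced in this way, the plan should go ahead.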